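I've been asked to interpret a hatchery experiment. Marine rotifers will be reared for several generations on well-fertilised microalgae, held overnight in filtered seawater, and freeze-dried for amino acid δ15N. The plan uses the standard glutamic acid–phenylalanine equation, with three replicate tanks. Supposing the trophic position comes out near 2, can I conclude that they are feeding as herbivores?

Algae left in the gut would be the obvious worry, but the overnight hold clears them.

I do pause at turning an isotope gap into feeding steps with someone else's constant. That undercounts when the consumer widens the gap less than the calibration animals did. Killer whales can also score 2 this way. In Norwegian killer whale skin, proline does better, with TP = 1 + (Pro − Phe − 3.1)/4.5, though mixed results among labs mean checking it against known diets for each species and tissue.

But that failure needs a consumer unlike those behind the constant. Small marine grazers eating algae are among the very animals on which the standard equation was established, so I'm on its home ground. I'll calculate TP = 1 + (Glu − Phe − 3.4)/7.6 for each tank, report the usual uncertainty, and read a value near 2 as herbivory.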